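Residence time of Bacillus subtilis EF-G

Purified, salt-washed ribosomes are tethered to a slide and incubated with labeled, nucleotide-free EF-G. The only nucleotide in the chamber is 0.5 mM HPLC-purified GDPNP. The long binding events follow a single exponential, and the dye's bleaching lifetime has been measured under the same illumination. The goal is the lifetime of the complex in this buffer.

1. Check the nucleotides present. In mixtures with GTP, bound EF-G may escape by exchanging analog for GTP, making dwell time depend on their ratio. This chamber contains only GDPNP, so that exit is absent and no ratio series is needed.
2. Fit the long dwells to one exponential as usual, censoring those that outlast the movie so that they do not shorten the estimate.
3. Apply 1/τ = 1/τobserved − 1/τbleach, because dye loss also ends events.
4. Report τ and its confidence interval as the residence time in 0.5 mM GDPNP.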